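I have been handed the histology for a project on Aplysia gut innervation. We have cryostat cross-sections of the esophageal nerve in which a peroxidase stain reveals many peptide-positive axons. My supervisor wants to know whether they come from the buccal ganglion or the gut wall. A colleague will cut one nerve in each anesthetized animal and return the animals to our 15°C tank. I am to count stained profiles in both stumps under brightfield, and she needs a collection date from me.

I must ask her to fix the tissue 72 hours after surgery. My instinct was to collect the next morning, since fast transport ought to load the stump that still has its cell bodies. But that swelling of signal may never come. What I can use is the disappearance of stain from disconnected axons, probably as they degenerate, and transport speed does not set that clock. Day one would probably look normal, and day two would be unreliable. Counting sections cannot reveal a loss that has yet to happen.

I also need the opposite nerve left intact. I will section both nerves at matching distances along their length, stain them together, and divide each stump's count by its control count. Comparing the stumps alone would confuse a gain in one with a loss in the other.

Fewer profiles in the ganglion stump would point to mostly peripheral cell bodies, and fewer in the gut stump to central ones. The timing has thin support and comes from tied nerves, so I will request a later collection too. Unchanged counts will settle nothing.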